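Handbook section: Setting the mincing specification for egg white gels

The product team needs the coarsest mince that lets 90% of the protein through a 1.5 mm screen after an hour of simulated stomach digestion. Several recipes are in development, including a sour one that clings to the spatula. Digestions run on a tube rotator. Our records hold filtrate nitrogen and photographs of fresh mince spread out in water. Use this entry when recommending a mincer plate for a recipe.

1. Base the specification on undisturbed digesta. Sticky mince can tumble into clumps that the screen holds whole, so photographs taken in water may approve a plate that fails.
2. Run separate imaging and sieving tubes for each plate and recipe, because either measurement disturbs the sample.
3. At one hour, gently pour out the imaging tube and photograph it in its own fluid. Rinsing, staining or brushing can break clumps.
4. Tilt the dish to identify pieces that travel together. With watershed splitting off, calculate d = 2√(area/π) and the share of area in objects above 1.5 mm.
5. Disperse that material and photograph it again. An intact to dispersed ratio of area-weighted median diameters above one, beyond replicate scatter, suggests clumping. A nonsticky gel shows how much is accidental overlap.
6. Sieve with minimal, identical rinsing. Choose the plate from measured passage, 100 × blank-corrected filtrate nitrogen / initial gel nitrogen. If clumps cause the shortfall, finer mincing may not cure it.

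Paired imaging is unvalidated, so pilot it. State the mixing method in the specification, since retention depends on it.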